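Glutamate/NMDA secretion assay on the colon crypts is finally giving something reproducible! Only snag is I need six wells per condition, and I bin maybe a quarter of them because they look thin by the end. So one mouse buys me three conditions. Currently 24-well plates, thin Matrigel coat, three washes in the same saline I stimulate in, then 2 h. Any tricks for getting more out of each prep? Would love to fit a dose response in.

Check whether your saline is magnesium-free, as NMDA buffers often are. Integrins need magnesium to grip Matrigel, so that could explain the thinning. Compare a few wells with and without 1.2 mM, photographing after washing and at 2 h.

- If magnesium helps, keep it in both washes and stimulation, as crypts can lift quickly without it. Since it blocks NMDA receptors, pilot 0.6, 0.3 and 0.1 mM for the stimulation and use the lowest that holds them as well as 1.2 mM. Check that your signal survives, because cell loss can itself inflate percentage secretion.
- If both thin during washing, use two gentle washes down the wall, never draining completely. If the coat peels, try a fresh 1 to 2% coat.
- Once they hold, move to 48-well plates with half the crypts and volume, normalising secretion to each well's total content.

That gives about 36 wells, enough for seven doses, vehicle and a positive control in quadruplicate.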